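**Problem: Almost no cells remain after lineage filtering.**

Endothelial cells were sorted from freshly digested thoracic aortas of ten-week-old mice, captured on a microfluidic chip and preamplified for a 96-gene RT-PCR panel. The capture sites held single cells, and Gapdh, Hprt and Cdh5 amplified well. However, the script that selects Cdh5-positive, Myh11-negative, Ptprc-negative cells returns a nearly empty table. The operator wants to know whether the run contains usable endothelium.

**Likely cause:** Genuine aortic endothelial cells can all give a faint Myh11 signal after preamplification. A yes-or-no filter treats this like full smooth muscle expression.

**Diagnosis:** Count the cells lost to each marker. Verify that the assays span introns, since genomic DNA can also make every cell positive. Then plot Myh11 alongside smooth muscle cells from the same tissue. Widespread weak signal calls for a threshold, whereas a few cells at muscle strength are probably contaminants or doublets.

**Remedy:** Average the two populations' median Myh11 Ct values and use the result as a cutoff if it lies in a clear gap. Restore Cdh5-positive cells with later or undetected Myh11, marking any overlap as ambiguous. Leave the Ptprc rule in place.

**Verification:** Restored cells should generally express Gpr116 and Eltd1, with little or none of the muscle markers Lgr6 and Mrgprf. Check that your conclusions survive moving the cutoff by one or two cycles.

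**Caution:** This background is thinly documented and its source is unknown. Loosen the filter only when your own plot supports doing so.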